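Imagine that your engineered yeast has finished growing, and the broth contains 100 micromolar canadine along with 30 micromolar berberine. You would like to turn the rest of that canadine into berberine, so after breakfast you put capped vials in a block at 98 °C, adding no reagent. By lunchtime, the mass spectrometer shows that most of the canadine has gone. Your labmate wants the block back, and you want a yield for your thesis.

Keep the block. Making berberine removes four electrons, but the canadine signal is lost at the very first step. Its disappearance tells you only that the molecules have started reacting. Much of what seems missing at lunch can still become berberine, and by tomorrow evening you may have about four times as much.

So set up replicate vials with equal air headspace, and assay them at 0, 4, 12, 24, 36 and 48 hours. You are finished when berberine shows no rise beyond replicate error between samples many hours apart. One extra hour is too short to reveal a slow climb.

Now work out the yield. Take your final micromolar berberine, subtract the 30 you began with, and divide by the 100 of starting canadine. Skip that subtraction and you flatter yourself by thirty percentage points. Expect somewhere between a third and 80%, for reasons that remain untested.

We think partly oxidized intermediates cause the delay, although that is an inference. You can check it yourself: late in the run, berberine should rise by more than canadine falls.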